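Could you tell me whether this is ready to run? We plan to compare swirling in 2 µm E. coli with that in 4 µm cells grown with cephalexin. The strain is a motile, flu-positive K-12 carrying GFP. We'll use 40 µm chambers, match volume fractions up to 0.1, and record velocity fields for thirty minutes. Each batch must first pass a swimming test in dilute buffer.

Your quality test looks at cells on their own, while your measurement is made on a crowd. A treatment chosen to alter shape may alter other things too, and any change that acts only when cells touch will pass unseen through a test in which they rarely meet.

Here the treatment is cephalexin, and the contact property is adhesion. Your strain carries flu, the gene for the adhesin Antigen 43, and in cells that express it, doubling the length with cephalexin can strongly increase autoaggregation. Why is unknown. Cells stuck together could inflate velocity correlations, which you would credit to length, although the direction and size of that bias aren't established. The limited evidence from dispersed cells is that longer ones show weaker collective motion at your chamber height.

So add a step before you run. Examine treated and untreated cells for clumps after thirty minutes at a volume fraction of 0.1. If both stay dispersed, keep your strain. If they clump and deleting flu stops it, use Δflu for both lengths. Confirm that the untreated mutant resembles its parent in collective motion and chemotaxis, and then that the elongated mutant swims normally and stays dispersed for the full recording.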